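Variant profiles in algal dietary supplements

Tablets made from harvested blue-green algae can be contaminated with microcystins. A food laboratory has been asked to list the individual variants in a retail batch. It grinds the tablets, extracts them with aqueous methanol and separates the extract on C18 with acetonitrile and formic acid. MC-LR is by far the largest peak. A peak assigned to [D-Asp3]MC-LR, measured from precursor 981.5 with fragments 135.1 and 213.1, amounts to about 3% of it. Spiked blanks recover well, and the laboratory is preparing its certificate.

The telling detail is that the demethylated variant is tiny beside MC-LR. At that proportion, even traces of other demethylated forms matter. The dmAdda isomers lack a methyl on the Adda backbone, and two can elute within 0.05 min of [D-Asp3]MC-LR. They share its precursor and both generic fragments, so retention and ion ratio can pass on a mixed peak. Assuming equal response, the fractional overestimate is the interferent amount divided by the analyte amount. An interferent at 1% of MC-LR would therefore add about a third to an analyte truly present at 3%.

1. Change to fragments that locate the missing methyl. Quantify on 981.5 → 539.3 and qualify on 375.2, adding 599.4 for confirmation. This is the essential change, because the dmAdda isomers give none of these ions.
2. Confirm separation from [Dha7]MC-LR, which also gives 539.3. If no standard is available, use MC-LR as its approximate retention marker. The O-demethylated isomer gives 375.2 but elutes much earlier.
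3. Record the counterparts shifted by 14 Da, at 553.3, 361.2 and 585.3. Coincident peaks under the analyte indicate dmAdda isomers.
4. Establish quantitation limits on the selective ions, which are weaker. Lengthen dwell times or concentrate the extract if necessary.
5. Calculate separate concentrations from 539.3, 375.2 and 135.1 against the authentic standard. The first two should agree, and an excess from 135.1 suggests hidden isomers. Use the actual tablet extract, because spiked blanks cannot reveal the problem.
6. Put the 539.3 result on the certificate. Label any value based only on 135.1 as summed isomers.

The usual abundance of dmAdda isomers is uncertain, and their assignments rest on high-resolution fragmentation without authentic standards. Validate the transitions on your instrument and the elution order on your column. If the client needs only total microcystins, the distinction matters little.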